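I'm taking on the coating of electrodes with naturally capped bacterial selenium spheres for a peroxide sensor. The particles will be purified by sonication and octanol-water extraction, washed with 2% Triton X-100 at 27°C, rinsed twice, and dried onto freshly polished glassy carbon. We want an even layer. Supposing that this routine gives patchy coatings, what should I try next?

A fouled electrode is the obvious suspect, but each one will be freshly polished.

Further upstream, the routine exposes a stabilizing layer to a reagent trusted because it removes little. A layer can keep most of its mass and still lose its power to hold particles apart. If Triton does that to the cap, the lumps will exist before the drop reaches the carbon, and I could waste weeks adjusting how it dries.

For these spheres, Triton can cause more aggregation than boiling 10% SDS, even though SDS removes more of the lipid-rich cap. That makes SDS worth including, though it leaves diameter unchanged in some hands and increases it in others, and no one knows why. With labs divided, I'll have to check both.

My next experiment would split three batches among no detergent, the usual Triton, and SDS boiled for 0, 10 or 30 minutes, all rinsed alike. One set of measurements will cover particle-bound lipid, protein and carbohydrate. Another will cover diameter, polydispersity and zeta potential, backed by electron microscopy. I'll then coat electrodes with the best-dispersed preparation, recording how much cap it retains.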